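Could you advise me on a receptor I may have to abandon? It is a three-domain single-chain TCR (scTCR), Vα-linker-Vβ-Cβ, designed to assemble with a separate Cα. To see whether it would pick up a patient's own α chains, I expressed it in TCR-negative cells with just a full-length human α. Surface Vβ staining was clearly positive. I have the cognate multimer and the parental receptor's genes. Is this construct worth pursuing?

Your α chain had no other partner. Nearly any lone α rescues such an scTCR, whereas in T cells β captures α and the supplied Cα competes for the scTCR. Reject only on mispairing that survives this competition.

First, make a CDR3α point mutant that, with Cα, reaches the surface but cannot bind multimer. Express each version alone, with Cα, with α, with α and full-length β, and with α and Cα, both with and without β. Try parental and several unrelated human α chains, using a nonparental β from another Vβ family.

Stain for multimer and the scTCR's Vβ. Subtract scTCR-alone Vβ fluorescence, then divide the α-plus-β signal by the Cα-only signal. Lower is better, but this index is unvalidated, so judge it against replicate variation. Unsilenced binding should stay strong with α, β and Cα together.

If parental α restores the mutant's binding, it has replaced Vα, which could create new specificities. Confirm in primary T cells against mutant plus Cα. If replacement persists, try a disulfide between Vα and the linker's C-terminal end.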